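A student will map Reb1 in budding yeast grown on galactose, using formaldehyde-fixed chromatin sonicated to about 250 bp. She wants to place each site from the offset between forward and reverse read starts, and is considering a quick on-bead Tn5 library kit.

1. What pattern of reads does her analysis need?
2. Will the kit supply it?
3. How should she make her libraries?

1. She needs forward 5′ ends to the left of each site and reverse ends to the right.
2. She should expect it to do so poorly. Tagmenting crosslinked, sonicated yeast chromatin on beads puts many ends on the wrong side, worsening end resolution. This is best documented for Ume6, and Reb1 appears similar, although the added coordinate error is unsettled.
3. She should ligate adapters to the sonicated ends, which preserves strand separation. For near-base resolution she would choose ChIP-exo 5.0, but for her stated aim she should use standard ligation-based ChIP-seq.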